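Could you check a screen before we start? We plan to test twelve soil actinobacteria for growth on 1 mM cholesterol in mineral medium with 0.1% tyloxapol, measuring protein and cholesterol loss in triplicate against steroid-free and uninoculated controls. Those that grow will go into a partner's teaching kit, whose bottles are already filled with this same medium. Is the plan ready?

You are putting a dozen different organisms through one formulation, which can undersell those that prefer another. DNA tagging has a similar problem, since the temperature that suits unfixed nuclei shortchanges fixed ones. With steroids, the carrier needed varies by strain and compound, so calling a strain a nongrower normally means trying no carrier, methyl-β-cyclodextrin and tyloxapol.

That error, however, requires carrying a verdict beyond the conditions tested. Your screening medium is the one in the kit. A strain that needs cyclodextrin may well fail your screen, but it would fail in those bottles too, so excluding it is correct. Run the plan as written, and choose among the strains that reproducibly grow and remove cholesterol.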